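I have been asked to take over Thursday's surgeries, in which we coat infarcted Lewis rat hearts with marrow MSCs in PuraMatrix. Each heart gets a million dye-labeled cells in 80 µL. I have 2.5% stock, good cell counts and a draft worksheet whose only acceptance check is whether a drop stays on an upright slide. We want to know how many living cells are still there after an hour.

A quick slide pass could approve a coat that disappears in the animal. If I neutralized with NaOH, I would get clumps and more dead cells, and sonicating those would restore survival but give a gel the heart sheds. So I will add no base, because MSCs tolerate pH 4–5 for an hour. I will bring 26 µL of sonicated stock to 40 µL at about 10% sucrose, then mix in 40 µL of cells in Hanks' solution just before application, giving 0.8%. I will check viability against saline and retention after an hour with the chest closed.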